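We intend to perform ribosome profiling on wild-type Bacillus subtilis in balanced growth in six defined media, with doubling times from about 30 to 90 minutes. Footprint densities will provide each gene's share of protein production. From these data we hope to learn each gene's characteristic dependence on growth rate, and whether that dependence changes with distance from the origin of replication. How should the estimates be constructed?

The usual approach fits one line per gene and treats its slope as a property of that gene. Its flaw is that slopes depend heavily on the dataset. Counting near-zero slopes, about a third to a half of B. subtilis genes have no consistent sign across datasets, and positional trends vary too.

For one gene in dataset d, write ln(fraction) = a_d + k_d × growth rate + error. The standard error SE reflects scatter within that dataset. It does not measure how far k moves between datasets, whether through measurement error or real environmental effects, which remain competing explanations. Seeing that movement requires several independent estimates of k.

Therefore, collect wild-type, steady-state profiling or proteomics datasets, each with at least a twofold growth range, as copy fractions on a shared reference genome. In each, keep genes detected in half the conditions or more, add a pseudocount near the smallest detected fraction (10⁻⁸ serves), and fit separately. Refit with zeros missing to test their influence. Then compare signs, slope spreads, and each dataset's rank and linear trends with position.

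Weighting each slope by its precision, 1/SE², gives the consensus Σ(k/SE²)/Σ(1/SE²). Calculate it for genes present in most datasets. Since weights soar as SE shrinks, check that no small dataset dominates by chance.

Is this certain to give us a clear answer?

No. Pooling more conditions strengthens the positional association, so use many, but no sufficient number is known, and you should not count on a clear trend in B. subtilis. Nor is the consensus known to predict new datasets.

To see whether the association has settled, sample 100 random subsets of the pooled conditions at each of several sizes, omitting datasets reduced below three conditions. Rebuild the consensus and refit using z-scored slopes. If it is still strengthening at full size, it has not.

Draw your conclusions where the datasets agree. Elsewhere, report each one, present the consensus as their weighted average, and treat anything unique to your six media as unconfirmed, even for those media.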